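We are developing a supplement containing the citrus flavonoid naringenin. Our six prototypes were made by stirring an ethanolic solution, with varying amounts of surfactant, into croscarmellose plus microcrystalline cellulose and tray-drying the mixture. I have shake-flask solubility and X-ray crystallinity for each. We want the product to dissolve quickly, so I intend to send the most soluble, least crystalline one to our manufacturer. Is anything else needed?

Those two measurements can select a slow powder, since neither tells you how quickly naringenin leaves the granules. All six prototypes also share a step that could matter more than surfactant level: the cellulose was dried with the solution. That can put release behind or ahead of simple mixing. Findings conflict between laboratories, so settle it with your own material.

Make a version in which the cellulose goes in last. Per gram of naringenin, use 0.25–0.75 g polyoxyl 40 hydrogenated castor oil, if permitted in your product, and just enough ethanol to dissolve both. Work this into 2.5 g croscarmellose, give it a day at 40 °C, and screen to 0.3–0.85 mm. Then tumble in cellulose until bulk density is at least about 80% of tapped density.

Measure dissolution alongside a dry mixture and a matching formula dried with its cellulose, screened to the same size. Send the manufacturer whichever releases most in the first ten minutes or so, and specify the order of addition. Any gain in total absorption may be much smaller.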